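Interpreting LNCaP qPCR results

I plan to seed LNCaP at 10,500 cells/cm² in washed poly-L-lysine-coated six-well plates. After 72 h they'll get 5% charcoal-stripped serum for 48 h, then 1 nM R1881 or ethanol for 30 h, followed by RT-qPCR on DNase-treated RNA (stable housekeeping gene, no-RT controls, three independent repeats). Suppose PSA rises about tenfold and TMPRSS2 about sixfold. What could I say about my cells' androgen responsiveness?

I'll follow the signal from the hormone onwards. Some R1881 could bind serum proteins, plastic or the coating, but it resists metabolism far better than dihydrotestosterone, and 1 nM is around or above what the receptor needs for a strong response. Losses would have to be very large to matter, and they would shrink the induction rather than create it. Androgen left over after stripping, or PSA mRNA persisting from the growth medium, would likewise raise the baseline and make the fold change conservative.

From the receptor, the signal passes to KLK3 (PSA) and TMPRSS2, both direct targets, and 30 hours is ample for their transcripts to accumulate. PSA protein is secreted, but its mRNA stays in the cells, so discarding the medium loses nothing I'm measuring. Could I leave cells behind? LNCaP detach easily, especially in stripped serum, but the coating limits that, and normalisation corrects for the amount recovered. Detachment would have to be massive and highly selective to mimic a sixfold to tenfold rise. At the final step, DNase and the no-RT controls cover genomic DNA, and the stable reference covers RNA input and reverse transcription.

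I would conclude that your cells are androgen responsive, with about tenfold PSA and sixfold TMPRSS2 mRNA induction after 30 hours of 1 nM R1881 relative to ethanol. Those are credible values for LNCaP and indicate functional androgen receptor signalling at the transcriptional level.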